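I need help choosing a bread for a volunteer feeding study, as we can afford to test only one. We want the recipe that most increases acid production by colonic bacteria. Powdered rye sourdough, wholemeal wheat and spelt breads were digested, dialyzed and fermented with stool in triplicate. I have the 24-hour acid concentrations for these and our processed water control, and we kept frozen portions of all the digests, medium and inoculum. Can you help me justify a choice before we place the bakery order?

Hold the order until you know how much acid each bread brought into its cultures. Bread can contain organic acids, and dialysis may leave some behind. Subtracting the water control leaves that contribution in your result, so you could select a loaf for acids that colonic bacteria never made. An apparent product may even have been falling during incubation.

Since you have no samples from the moment of inoculation, proceed as follows.

1. Assay every stored digest, including the water digest, along with the medium and inoculum. Your decision depends chiefly on this. Wheat cannot supply the value for spelt, and the sparse evidence on carryover offers no factor you could apply instead.
2. Estimate each acid's starting concentration as the digest concentration times its fraction of the culture volume, plus the corresponding contributions from medium and inoculum.
3. Compare those estimates with the control's. If the gaps are negligible against the differences between breads, your endpoint comparison can stand.
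4. Otherwise, calculate (bread endpoint − bread start) − (control endpoint − control start). As an illustration, a bread finishing 12 mM above the control in acetate but starting 10 mM above it earns credit for only 2 mM.
5. Choose on these net effects. Show the estimated baselines, and include their uncertainty along with the variation among vessels. Consistent triplicates alone cannot exclude carryover.
6. If the leaders are close, repeat the fermentation. Sample every vessel right after inoculation, centrifuge promptly and freeze the supernatants. Add samples at 5, 10 and 16 hours, since even a corrected endpoint misses acid that was formed and then used up.

Should the frozen digests prove unusable, fresh preparations give a less dependable estimate. Without either, report the final concentrations, say that they cannot distinguish production from carryover, and wait for a new run before selecting a bread on production.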